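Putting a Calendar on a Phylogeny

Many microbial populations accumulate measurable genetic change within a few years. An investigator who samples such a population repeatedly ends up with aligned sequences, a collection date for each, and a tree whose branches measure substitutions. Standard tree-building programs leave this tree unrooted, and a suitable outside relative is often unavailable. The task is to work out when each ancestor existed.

Infer the root as part of the dating fit, using BactDating, treedater or LSD. This choice matters most. TreeTime and the rtt-then-node.dating workflow select the root by root-to-tip regression, which overlooks the history that tips share. When that root is wrong, branch durations cannot match their substitutions, and knowing the true rate does not help. Around a fifth to two-fifths of perfectly clocklike datasets can be expected to fail diagnostics with regression rooting. With joint estimation or a known root, only a few percent do.

1. **Explore.** Use regression to look for temporal signal, remembering that R² validates neither root nor clock.

2. **Fit.** With branch lengths in substitutions, call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. If TreeTime or node.dating is required, fix the root from a joint fit or reliable outgroup, although this workaround is untested.

3. **Check predictions.** In DiagnoDating, simulate substitutions on the dated tree. Compare simulated and observed branch lengths by mean, variance, maximum and the internal branches' share of the total, correcting for false discovery rate.

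4. **Obtain posterior trees.** Point estimates give residuals with too little spread. To approximate a posterior from one, multiply its durations by the rate and run BactDating briefly under a continuous strict clock, with clock and coalescent rates fixed.

5. **Check residuals.** For a branch with l substitutions, draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. Compare qnorm(u) with N(0,1) by the Anderson-Darling test, and report the median p-value across trees.

6. **Follow up.** If a regression-rooted tree fails at p < 0.05, refit jointly and compare roots. For persistent failures, inspect extreme branches and consider rate variation, recombination, population structure or weak temporal signal.

The frequencies above rest on simple simulations and may vary with data and software version, so check every fit. They do not measure date error, and passing does not prove the dates right.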